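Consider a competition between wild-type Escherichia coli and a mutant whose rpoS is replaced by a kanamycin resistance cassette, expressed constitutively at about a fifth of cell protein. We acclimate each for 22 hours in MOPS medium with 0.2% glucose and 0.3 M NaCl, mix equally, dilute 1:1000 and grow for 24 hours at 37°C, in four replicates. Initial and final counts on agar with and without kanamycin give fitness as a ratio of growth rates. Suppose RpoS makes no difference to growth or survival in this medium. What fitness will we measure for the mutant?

My first thought is that a neutral RpoS should give a fitness of 1. If I imagine getting a different answer despite equal starting counts and four consistent replicates, I have to ask what else separates these strains. The cassette does, and those checks cannot distinguish its effect from that of the deletion.

An ordinary resistance marker might cost a percent or two, which I could nearly ignore. This one takes a fifth of cell protein and does nothing useful in antibiotic-free medium. It displaces ribosomes and metabolic enzymes, so I would expect roughly a 20% slowdown from simple proportionality. Since only about half the proteome can be reallocated to support growth, the cost could approach 40%. Salt need not aggravate it, and acclimation won't remove a constitutive burden.

Could the mutant catch up over 24 hours? Both strains share the glucose, so both stop when it runs out. At a relative rate of 0.7, the wild type would complete about 11 doublings and the mutant about 7.5, leaving it near a tenth of the final population.

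I therefore expect a measured fitness of roughly 0.7, plausibly 0.6 to 0.8, even though RpoS contributes nothing. The deficit would be the cost of the cassette, easily misread as a need for RpoS in salt. I would use an unmarked deletion with a verified neutral marker, or compete against an rpoS-positive strain expressing the cassette equally from a neutral site, distinguished by a separate neutral marker. Either should give about 1.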